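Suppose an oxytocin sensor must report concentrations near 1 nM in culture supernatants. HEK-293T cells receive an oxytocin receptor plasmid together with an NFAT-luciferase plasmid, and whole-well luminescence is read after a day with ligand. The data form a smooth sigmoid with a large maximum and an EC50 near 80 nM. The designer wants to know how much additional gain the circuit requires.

Start with what a well measures. If cell i carries rᵢ receptor plasmids and nᵢ reporters, the signal at concentration c is roughly Y(c) = Σ nᵢ f(c, rᵢ), where f is output per reporter. Receptor abundance affects background, inducibility and midpoint, so the fitted EC50 depends on the distribution of copy numbers as well as on the design.

Transient transfection makes that distribution very broad. Changing the DNA dose moves its mean but leaves it broad, whereas integration and selection should steady receptor expression. The transient EC50 can be over a hundredfold higher than the stable one. This explanation is likely but unproven, and the shift is poorly mapped across receptors, so the required gain must come from a new measurement.

1. Place the constitutively expressed receptor in a selectable Sleeping Beauty transposon. This is the essential change. Ideally, put the reporter in a second transposon with another marker.
2. Treat 600,000 cells for 16 hours with 500 ng receptor plasmid, 2,000 ng reporter plasmid, 250 ng transposase plasmid and 12 µg polyethyleneimine.
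3. Select for about ten days, starting at 5 µg/mL blasticidin and 2.5 µg/mL puromycin as the markers require. Untransfected cells must die.
4. Supply the reporter transiently if it is not integrated. Expose the pool to vehicle and 1 pM to 10 µM oxytocin in triplicate for about 24 hours. Treat co-transfected and receptor-free controls identically.
5. Fit Y = Bottom + (Top − Bottom)/(1 + (EC50/c)^h), with h the Hill slope. Confirm both plateaus and compare log EC50 across independent runs.
6. Require graded responses around 1 nM that exceed the vehicle mean plus three standard deviations. With h = 1, a concentration one tenth of the EC50 gives only 9% of the range.
7. If the pool is marginal or a permanent line is needed, screen a few dozen sorted clones. Amplify only if stable cells still fail.

Finally, verify the line with an antagonist, in supernatant and across passages.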